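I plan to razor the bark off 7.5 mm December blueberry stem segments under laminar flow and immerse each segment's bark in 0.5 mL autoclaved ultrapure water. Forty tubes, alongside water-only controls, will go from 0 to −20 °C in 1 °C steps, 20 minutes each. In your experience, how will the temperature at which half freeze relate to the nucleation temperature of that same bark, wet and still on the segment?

A tube freezes when its most active nucleator triggers, so the comparison depends on whether excision removes, adds or disables the best sites. Each tube receives the bark of one whole segment, which keeps the number of sites about the same. Winter blueberry bark is a strong nucleator, plausibly acting within a few degrees of zero, whereas 0.5 mL of clean water usually supercools to well below −10 °C. The added water should therefore contribute little, as the controls will show.

Drying under laminar flow could leave nucleators out of contact with the water and make the bark seem less active. To matter, it would have to disable or isolate nearly all the best sites, since one wetted site is enough. Dissection takes a minute or two, the shavings have freshly cut wet faces, and immersion is followed by tens of minutes of soaking before the relevant temperatures are reached. Any superficial drying should reverse, and ice forming within wet tissue can spread to the water through the cuts.

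Immersion also dilutes tissue solutes and could leach nucleators. Anything released remains in the tube, however, and can still freeze it. Dilution might raise the nucleation temperature slightly, but extracellular sap depresses the melting point by only a few tenths of a degree, roughly, which is less than one cooling step. Twenty minutes is enough for these small volumes to equilibrate in a bath.

The temperature at which half the tubes freeze should therefore closely match the median nucleation temperature of the same bark, wet and on the segment, to within about 1 °C under comparable cooling. The bark should go into the water as it is cut. The agreement applies to segments of this size, since a whole shoot contains more sites and may begin freezing somewhat warmer.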